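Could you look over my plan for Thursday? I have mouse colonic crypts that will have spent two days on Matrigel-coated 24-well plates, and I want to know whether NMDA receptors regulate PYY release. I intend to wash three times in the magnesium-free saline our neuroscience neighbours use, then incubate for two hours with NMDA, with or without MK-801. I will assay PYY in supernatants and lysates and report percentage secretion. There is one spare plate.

Put magnesium back into that saline. Omitting it unblocks NMDA receptors, but established crypts can lift off rapidly, even with calcium present, probably because their integrins need Mg²⁺. Crypts lost in washes cost you signal, while those lost during stimulation shrink the lysate and mimic secretion. This warning rests on one laboratory's unquantified observation, with no known safe threshold, so the plan needs validating in your cultures.

1. Prepare saline containing, in mM, 138 NaCl, 4.5 KCl, 4.2 NaHCO₃, 1.2 NaH₂PO₄, 2.6 CaCl₂, 1.2 MgCl₂ and 10 HEPES, at pH 7.4. Add 1 mM glucose, 0.1% fatty-acid-free BSA and 10 µM glycine. Use it for every wash and, by default, for stimulation.

2. Take the spare plate through all the handling, with two hours at 1.2, 0.6, 0.3 or 0.1 mM Mg²⁺. Count attached crypts in the same fields before and afterwards. Measure LDH leakage, basal PYY release and the forskolin/IBMX response. Adopt the lowest concentration that behaves like 1.2 mM.

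3. If no reduction is tolerated, try easing the block by modest KCl depolarization. Include matched KCl controls, since this also releases hormone. GLUTag cells tolerate Mg²⁺ removal but are a poor substitute for PYY work.

4. Compare vehicle, NMDA plus glycine, MK-801 alone and the combination. Pilot both 10 µM and 300 µM supplemental glycine, and allow for release moving in either direction.

5. Check attachment on every run, and spin supernatants to remove floating cells. Calculate 100 × supernatant / (supernatant + lysate) from PYY amounts. Distrust any rise that comes with missing crypts or less total PYY.

6. Interpret a flat response cautiously. At −60 mV, a neuronal approximation leaves only about 7% of channels unblocked in 1.2 mM Mg²⁺, so functional receptors could go undetected.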